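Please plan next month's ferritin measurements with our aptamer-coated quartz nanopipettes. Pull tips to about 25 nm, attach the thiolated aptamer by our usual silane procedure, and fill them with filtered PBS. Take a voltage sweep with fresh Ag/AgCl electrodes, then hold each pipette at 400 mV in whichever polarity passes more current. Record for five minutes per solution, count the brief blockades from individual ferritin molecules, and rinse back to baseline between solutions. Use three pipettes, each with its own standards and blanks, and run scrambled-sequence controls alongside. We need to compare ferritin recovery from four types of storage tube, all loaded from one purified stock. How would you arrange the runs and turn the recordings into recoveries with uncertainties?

Ferritin is about 12 nm across, so it should give clear blockades in a 25 nm tip, with a rate roughly proportional to concentration. Tip size, coating and the chosen polarity will alter that rate, but each pipette has its own calibration, so those effects should cancel. Electrode depletion is unlikely at nanoampere currents. Similar counts with the scrambled sequence would undermine a claim of aptamer recognition, but would not invalidate counting a purified protein.

The standards worry me more, because they also sit in tubes. If dilute standards lose ferritin to their walls during the day, every recovery will be inflated, and a poor tube could appear lossless. The concentrated stock should lose a much smaller fraction. Gradual fouling could also change capture rate even when the baseline returns, so an old standard would confuse wall loss with sensor drift.

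The stored samples, meanwhile, will have had long contact with plastics that the standards never touched. Shed particles or surface additives could add blockades and make a tube look better than it is. I consider that less likely than adsorption, but freshly filtered PBS would never reveal it.

I will load three tubes of each type and measure all twelve on each pipette in randomized blocks containing one of each type, with storage times matched and scrambled controls alongside. Standards will be diluted from the concentrated stock immediately before use, including one at the nominal sample concentration on either side of each block. Blanks will be buffer stored equally long in each tube type. Using a fixed event threshold, I will subtract the matching blank rate, convert to concentration with that pipette's calibration scaled to the bracketing standards, and divide by the loaded concentration. About 400 events give 5% counting error, so the reported 95% intervals will come from a fit that combines counting and calibration error with tube and pipette variation, treating tubes as the replicates.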